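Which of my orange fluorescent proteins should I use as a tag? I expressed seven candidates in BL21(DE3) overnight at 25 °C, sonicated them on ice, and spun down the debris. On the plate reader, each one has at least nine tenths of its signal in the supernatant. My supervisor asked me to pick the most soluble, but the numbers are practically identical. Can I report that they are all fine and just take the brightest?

Not yet, because your lysis may have erased the differences. These proteins can fold, light up and clump anyway, and sonicating probably chops the clumps too finely for them to sediment. All you have shown is that they are extractable by sonication.

Grow matched replicates, adding mEGFP and an empty vector, and use detergent instead. Mix in 4 mL of B-PER per gram of cells, rock for 15 minutes at room temperature, and don't sonicate at all. Save an aliquot, spin the rest for 10 minutes at more than 20,000 × g, and make the pellet up to the supernatant's volume with B-PER. Subtract background, stay in the linear range, and compare S/(S + P), the supernatant's fraction of the signal. S + P should match your aliquot. Ignore gaps smaller than your replicate scatter.

This is hands-on lore, and other people's results are mixed, so sonicate half of a few cultures for comparison. If mEGFP comes out completely either way but a candidate stays down in detergent, it is probably aggregating. Check your favorite by gel and size exclusion before trying fusions.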